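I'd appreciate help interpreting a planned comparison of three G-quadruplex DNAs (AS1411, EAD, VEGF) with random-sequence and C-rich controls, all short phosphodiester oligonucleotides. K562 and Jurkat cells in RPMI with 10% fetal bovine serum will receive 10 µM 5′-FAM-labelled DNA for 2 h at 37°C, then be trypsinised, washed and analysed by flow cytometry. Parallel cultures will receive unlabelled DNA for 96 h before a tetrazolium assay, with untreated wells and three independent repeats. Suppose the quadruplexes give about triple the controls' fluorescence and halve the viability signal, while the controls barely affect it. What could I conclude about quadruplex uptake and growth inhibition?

Let's imagine we report that quadruplexes enter cells better and inhibit growth through their fold, and we turn out to be wrong. Working backwards, what could our controls have missed? None tells us what the DNA becomes during 96 hours in serum. Nucleases digest unprotected phosphodiester DNA, and folding slows that without stopping it.

The products matter because deoxyguanosine and related guanine compounds inhibit growth by unbalancing nucleotide pools, and T-lymphoblasts such as Jurkat are particularly susceptible. AS1411 has 17 guanines, so 10 µM carries 170 µM guanine equivalents. Releasing just a quarter gives us about 40 µM, roughly within the range that can affect sensitive cells. Our C-rich control supplies little guanine, while the random sequence supplies less alongside deoxycytidine, which counteracts deoxyguanosine toxicity. Both could therefore look harmless even if folding contributed nothing. Breakdown could plausibly explain much or all of the halving.

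Now we step back to the two-hour fluorescence. Unfolded controls can be substantially degraded in that time, while quadruplexes survive better, and the cytometer counts FAM whatever it is attached to. If only a third as much control DNA were available on average, we could get a threefold difference with no preferential uptake. Unequal stability plausibly supplies at least part of that gap. Trypsin reduces protein-bound surface signal but cannot correct this.

We can conclude that these G-rich sequences give more cell-associated label and a lower tetrazolium signal, but not that the fold drives uptake or that uptake causes inhibition. Guanine-containing breakdown products are a likely contributor, especially in Jurkat. We should follow DNA integrity in culture medium on denaturing gels, repeat uptake briefly without serum using end-protected sequences, and compare cell counts after treatment with guanine-matched dGMP or deoxyguanosine and a non-folding G-rich sequence. Matching inhibition, or rescue by deoxycytidine, would point to breakdown products.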